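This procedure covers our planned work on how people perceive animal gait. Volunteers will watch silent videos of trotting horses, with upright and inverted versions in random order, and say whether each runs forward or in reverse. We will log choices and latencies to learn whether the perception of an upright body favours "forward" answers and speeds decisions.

1. Also run each orientation in its own block. With talking faces, upright clips attract more "forward" answers and slightly faster responses when intermixed, but not evidently when blocked, whereas their sensitivity advantage survives. Horses need their own check.
2. Give half the volunteers each block order, and match recruitment, clips, trial counts and exclusions, because practice or participants could explain the face pattern.
3. Test the arrangement-by-orientation interaction on bias and log latency, since this shows whether the gaps shrink.
4. Report any reliably shrinking gap as depending on the design.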